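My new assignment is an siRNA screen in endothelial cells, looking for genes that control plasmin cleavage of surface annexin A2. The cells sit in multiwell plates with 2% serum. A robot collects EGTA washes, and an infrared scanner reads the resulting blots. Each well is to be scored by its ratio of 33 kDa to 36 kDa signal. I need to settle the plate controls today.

That 33 kDa signal can arise from two neighbouring cuts, one by plasmin and one, often dominant, by a chymotrypsin-like activity that probably comes with serum. A knockdown that silences plasmin could therefore look inactive. Before screening, I will compare untreated wells with wells given 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, or both throughout incubation, using a C-terminal antibody. Either alone should leave fragments, so the pair is my uncleaved control. Evidence beyond one cell line is lacking, so I must confirm that the pair leaves almost exclusively 36 kDa protein.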